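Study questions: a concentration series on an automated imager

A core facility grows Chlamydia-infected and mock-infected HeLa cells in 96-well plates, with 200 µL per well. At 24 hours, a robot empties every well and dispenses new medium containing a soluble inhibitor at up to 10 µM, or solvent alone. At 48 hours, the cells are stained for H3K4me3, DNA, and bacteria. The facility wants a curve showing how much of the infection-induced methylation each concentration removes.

The robot refeeds the entire plate halfway through the infection, and all three questions turn on that step.

**1. Why are the solvent wells insufficient?**

Fresh medium at 24 hours partly reduces the hypermethylation present at 48 hours. It may resupply the iron and α-ketoglutarate that demethylases need, although this is unproven. Solvent wells remain a fair comparator, but the curve starts from a lowered ceiling, making small effects harder to resolve. With every well refed, nothing on the plate exposes the loss.

**2. How should the run be programmed?**

Keep the original medium and add a volume equal to well volume × final concentration / (stock concentration − final concentration). For 10 µM from a 1 mM working stock, this is 200 × 10 / 990, or about 2 µL. Have the robot withdraw about 40 µL, mix it with the stock, return it to the same well, and mix gently. Prepare a working stock for each dose so that solvent is equal throughout, and handle solvent controls identically.

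Reserve untouched wells and wells given only fresh medium. Run every condition in triplicate, both infected and mock-infected. If the robot can only replace medium, treat inhibitor and solvent wells alike and make it skip the untouched wells. Keep volumes, seeding density, and feeding times constant between runs.

**3. How should the images be interpreted?**

Segment nuclei and exclude inclusions, which also take up DAPI. Because only some cells respond, report both intensities and the percentage of nuclei exceeding twice the corresponding uninfected mean.

Confirm hypermethylation in untouched infected wells. Compare them with refed wells to measure the loss, and with solvent wells to verify that dosing spared the phenotype, which cannot be assumed. Then plot each dose against solvent. Plot inclusion fluorescence alongside, because a concentration that restricts bacterial growth can reduce methylation indirectly.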